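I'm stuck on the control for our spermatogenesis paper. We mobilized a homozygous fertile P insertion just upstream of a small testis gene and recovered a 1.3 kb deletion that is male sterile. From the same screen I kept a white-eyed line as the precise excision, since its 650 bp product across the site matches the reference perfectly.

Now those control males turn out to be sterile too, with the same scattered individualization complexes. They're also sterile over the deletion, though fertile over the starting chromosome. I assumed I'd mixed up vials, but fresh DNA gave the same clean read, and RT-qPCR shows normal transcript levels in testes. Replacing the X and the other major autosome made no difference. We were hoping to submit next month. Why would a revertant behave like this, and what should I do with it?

Your revertant is probably a second allele of your gene, with a lesion outside the 650 bp you sequenced. An excision line can have a perfect junction yet carry an indel of a few bases 1 to 2 kb away, possibly from faulty repair or a local hop. How often this happens is unknown, but it fits the matching phenotype and failure to complement, and a small change can destroy function without altering RNA levels.

This week, amplify overlapping pieces covering the whole gene, its promoter and at least 2 kb on each side of the site from homozygous revertant males. Sequence them all, even those of normal size, alongside the starting line to exclude polymorphisms. Confirm any new change with an independent PCR, and widen the window if you find none.

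The other possibility is that both lines share a recessive sterile mutation in another gene. A variant segregating in the starting stock could have entered both lines while the stock stayed fertile, as could a new mutation if both came from one dysgenic male. Scattered individualization complexes occur in many unrelated steriles, so you need to exclude this.

While you sequence, cross the deletion, the revertant and the starting line to a molecularly defined deficiency from an unrelated background. Test 15 to 20 males per genotype singly with two or three virgins each, and stain their brothers' testes with phalloidin. If both derived lines are fertile over the deficiency, they share a mutation elsewhere and your claim needs revising. If only the deletion is sterile, your gene is still implicated, but you need to recombine away the shared mutation. If both are sterile, the lesion lies in your gene or a neighbor under the deficiency, and a genomic rescue of both lines will distinguish those. Start that now if you don't have a transgene, since it takes two to three months. If the results remain unclear, sequence all three genomes.

Keep this line, but retire it as the control. Use a precise excision from a different dysgenic male, sequenced across the same window and checked for fertility when homozygous and over the deletion, or use the starting insertion alongside a rescue. The deficiency test takes about three weeks, and I'd hold the submission until you have it.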